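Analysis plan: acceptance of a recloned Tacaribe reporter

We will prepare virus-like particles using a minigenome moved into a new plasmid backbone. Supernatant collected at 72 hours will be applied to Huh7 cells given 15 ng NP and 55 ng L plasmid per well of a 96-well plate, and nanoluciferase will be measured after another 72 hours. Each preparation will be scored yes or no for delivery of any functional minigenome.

The customary approach boosts target cells with NP and L, and its weakness is that brightness need not reflect how much minigenome arrived. In the Tacaribe system, such targets largely obscure inhibition by deletion genomes. A study of that inhibition would need untransfected targets as its main readout.

Our endpoint, however, is simply whether delivery occurs. We are comparing no degrees of inhibition, and the stronger signal helps us detect a poor but functional preparation.

Targets will be washed after uptake, with spare wells read at once to measure enzyme brought over in the medium. Supernatant from producers lacking L, applied to identically transfected targets, will define background. A preparation will count as positive when its replicate wells clearly exceed both controls, using a threshold fixed before the plate is read. Counts will not be converted into relative particle yields.

We will use helper-supplied targets throughout and accept the recloned reporter if its preparations score positive.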